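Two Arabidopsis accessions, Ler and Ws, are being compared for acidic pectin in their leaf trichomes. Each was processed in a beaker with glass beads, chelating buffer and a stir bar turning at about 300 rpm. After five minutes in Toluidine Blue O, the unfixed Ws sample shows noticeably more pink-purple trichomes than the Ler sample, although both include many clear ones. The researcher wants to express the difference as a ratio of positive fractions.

The stir bar is the telling detail, because gently released trichomes colour slowly. Let P be the fraction containing acidic pectin, and let A(t) be the share of those that have admitted enough dye by time t. The visible fraction is P × A(t), so the measured ratio is the true ratio multiplied by A(Ws)/A(Ler).

At five minutes, A is high for vortexed cells but low for stirred ones, where it probably reflects accidental injury. A more fragile accession could then appear richer in pectin. Discarding clear cells does not help, since it keeps the same selected minority. The unwanted factor drops out when A approaches one in both samples, which takes roughly an hour.

Accordingly, mix 20 µL of each identically stirred, rinsed suspension with 20 µL of 0.02% dye, and incubate in closed tubes for 60 minutes in darkness at room temperature. Divide pink-purple trichomes by all those examined, and then take the ratio. Support for the hour is only qualitative, so verify that both accessions level off across 5, 30, 60 and 120 minutes.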